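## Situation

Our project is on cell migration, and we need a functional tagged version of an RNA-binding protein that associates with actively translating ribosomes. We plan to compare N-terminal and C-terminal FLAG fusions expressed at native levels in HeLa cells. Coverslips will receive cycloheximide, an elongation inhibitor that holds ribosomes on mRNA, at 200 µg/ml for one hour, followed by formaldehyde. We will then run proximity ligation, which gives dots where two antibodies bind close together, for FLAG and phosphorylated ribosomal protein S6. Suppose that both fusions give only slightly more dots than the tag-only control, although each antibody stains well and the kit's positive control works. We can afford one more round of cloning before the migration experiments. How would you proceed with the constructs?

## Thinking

Two fusions have failed in the same way, and I'm tempted to spend the last cloning round on an internal tag. Both ends could be essential, but the fusions also shared an assay that has never been shown to detect this interaction.

Poor expression or dead reagents seem unlikely, given the good staining and working kit control. Could phosphorylated S6 have run out? As I know this pathway, cycloheximide tends to raise mTORC1 activity and S6 phosphorylation, and the stain is good anyway. Distance is possible, but proximity ligation reaches roughly 30 to 40 nanometres and a ribosome is about 25 to 30 across, so I would expect some signal from a bound protein.

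Then there is the hour in cycloheximide. At about five codons per second, a ribosome finishes a typical protein in a minute or two. The drug stops it within minutes, leaving nearly an hour with no active translation. It holds ribosomes on mRNA, but nothing says it holds my protein on ribosomes. If recruitment depends on ongoing elongation, binding stops while release continues. Even with a generous bound half-life of ten minutes, six half-lives leave under 2% at fixation. Two perfectly functional fusions would then both sit just above the tag-only control.

I don't know this protein's exchange rate, and some factors are trapped by stalling, so this is a risk and not a diagnosis. Still, it explains the shared result with one cause, and testing it costs a few coverslips. Formaldehyde can capture the association without any pretreatment.

I would repeat the assay with both existing fusions and the tag-only control, fixing directly from warm medium alongside the one-hour treatment. If dots rise without the drug, the pretreatment was hiding the association. If they stay low, the tags are still not convicted, because the deciding test for this project is whether either fusion rescues the effect of depleting the endogenous protein.

I'm fairly sure that cloning now would be premature. I'll keep both constructs, drop the cycloheximide, take forward whichever one rescues, and redesign only if neither does.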